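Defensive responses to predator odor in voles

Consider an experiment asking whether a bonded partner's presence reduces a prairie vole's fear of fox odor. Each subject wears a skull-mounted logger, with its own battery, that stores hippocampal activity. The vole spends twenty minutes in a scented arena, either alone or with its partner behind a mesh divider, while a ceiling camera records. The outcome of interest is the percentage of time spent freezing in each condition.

Standard practice is to set a video motion threshold and validate it against trained observers. This assumes that the observers can recognize freezing. An animal burdened by its logger may settle nose down or with its head tilted, letting the floor or wall bear the load. It could then be either frightened or resting, and agreement among scorers cannot establish which. Including such bouts inflates freezing, while excluding them loses real freezing.

The evidence is qualitative and comes from mice, so test your own voles before committing the cohort.

1. Weigh the logger, battery, connector, and cement together, and choose the lightest, lowest, best-centered arrangement.
2. Film habituated voles without odor for the full twenty minutes, both equipped and unequipped. Include a side view, since a ceiling camera can miss propping.
3. Compare locomotion, immobility, and propping time. If the logger causes propping or raises immobility beyond daily variation, reduce or support the load and retest.
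4. Calibrate the threshold only when posture is normal.

Where ambiguous postures remain common, measure freezing in other voles given the same protocol without loggers.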